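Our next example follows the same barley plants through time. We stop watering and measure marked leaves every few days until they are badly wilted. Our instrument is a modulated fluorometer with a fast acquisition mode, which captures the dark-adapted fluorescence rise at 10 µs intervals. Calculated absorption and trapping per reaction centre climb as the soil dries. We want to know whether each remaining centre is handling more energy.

Severe wilting is the detail to notice, because it can sharply reduce connectivity between photosystem II units. In a healthy leaf, closed centres hand excitation to open ones, and the fluorescence rise starts slowly. The usual equations assume no such exchange, so they underestimate our starting fluxes. As connectivity fades, that underestimate shrinks, and we may see an increase for that reason alone. Using each leaf as its own control cannot cancel a bias that changes over time.

So we estimate curvature afresh at every visit. Call the signals at 50, 100 and 300 µs F50, F100 and F300, the signal at 2 ms FJ, and the peak Fm. The fraction actually risen by 100 µs is W = (F100 − F50)/(FJ − F50). Independent units would give WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5). With VJ = (FJ − F50)/(Fm − F50), we get C = (WE − W)/[VJ × W × (1 − WE)].

Now multiply that curve's fluxes, also calculated from F50, by 1 + C, and test both time courses. If the climb disappears, say that it depends on the model. This interpretation of curvature is unsettled, so ask which version fits chlorophyll content and CO₂ uptake per absorbed photon.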